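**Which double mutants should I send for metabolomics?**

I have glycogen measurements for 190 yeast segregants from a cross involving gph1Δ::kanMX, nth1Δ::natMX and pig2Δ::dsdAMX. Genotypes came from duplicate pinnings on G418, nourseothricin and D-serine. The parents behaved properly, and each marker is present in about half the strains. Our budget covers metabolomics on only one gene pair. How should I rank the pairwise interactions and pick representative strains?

**Best answer**

Your pig2 assignments rest on D-serine growth alone, and two of your three candidate pairs involve that locus. Plate calls for dsdAMX can be wrong far more often than antibiotic calls, which could reorder your ranking.

With balanced alleles and random, symmetric errors at rate e, effects and interactions involving the locus are multiplied by about 1 − 2e. Miscalling one strain in ten would take a fifth off both pig2 interactions while sparing the third pair. Errors tied to fitness could even invent a winner. Your checks cannot exclude this, because duplicates repeat systematic mistakes, parents represent only two backgrounds, and opposite errors cancel in the ratio.

Before ranking, do the following.

1. Run colony PCR at PIG2 on all 190 strains, from the stocks you phenotyped. Combine a flanking primer, a cassette primer and a native-gene primer so that the alleles give different product sizes. Include both parents and a no-template control.
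2. Repeat blank reactions. Restreak anything giving both bands and check its ploidy.
3. Test the antibiotic loci in about 30 strains covering all classes, and type everyone at any locus with confirmed errors. Finding none in 30 only bounds the rate below roughly 10% at 95% confidence.
4. If you have expression or sequence data, verify that deleted genes show only background signal.
5. Tabulate plate against PCR calls, looking for clustering by direction, plate or background. Retest disagreements from single colonies.
6. Keep plate, molecular and final calls separately, leave unresolved ones missing, and recheck segregation.

Then fit your model to the final calls, compare the interaction estimates with their confidence intervals, and send several confirmed strains per class. Evidence on how often D-serine misleads, and why, is thin, so use step 5 to learn your own rate.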